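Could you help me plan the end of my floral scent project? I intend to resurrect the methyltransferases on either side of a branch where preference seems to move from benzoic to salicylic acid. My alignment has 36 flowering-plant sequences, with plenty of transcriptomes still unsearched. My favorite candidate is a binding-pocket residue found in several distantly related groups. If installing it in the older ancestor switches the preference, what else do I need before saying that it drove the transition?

You need evidence that it arose on that branch, which the mutant cannot supply. In this family, H150M can reproduce an ancestral shift yet fall off its branch in a more densely sampled reconstruction. Both reconstructions can show the shift, and the mutation can work in both backgrounds. The likely explanation is that independent gains in a few sampled descendants get merged into one early event, although alignment, tree or model differences could also account for it.

Allow hours to days of computing for this plan.

1. Collect all available homologs, including those transcriptome sequences, and map your site across them. This matters most, and no particular number of sequences is known to be safe.
2. Rerun your pipeline unchanged, so that you aren't altering the method along with the sampling.
3. Read the site's posterior probabilities at the older and younger nodes, and count the residue's independent origins.
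4. Repeat with your original 36 sequences and a few random subsets to see whether placement follows sampling.
5. See whether the placement survives another plausible tree or model.

If the placement moves, a workable next step is to re-estimate both ancestors from the enlarged set and list the branch's substitutions afresh. That list is still an inference. Start your assays with replacements within 10 Å of the substrate that are conserved in most descendants. Such sites have larger average effects in these enzymes, though mostly because of one replacement. The filter may save work, but it could miss distant contributors and cannot date anything.

If your substitution produces the shift and stays on the branch with one origin, report a likely historical cause. If it moves to later branches, call it only sufficient and test the revised candidates. If its position is unstable or depends on the tree or model, report it as sufficient with unresolved timing.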